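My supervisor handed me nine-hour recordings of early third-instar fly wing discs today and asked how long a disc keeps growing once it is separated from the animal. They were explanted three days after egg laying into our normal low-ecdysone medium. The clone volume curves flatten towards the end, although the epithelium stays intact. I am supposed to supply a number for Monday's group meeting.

Quoting the time of flattening could pass off a shortcoming of our medium as the disc's own limit. Extracellular adenosine can hold back fly cell division, and these explants have lost the larva's help in clearing it. I will culture fresh siblings from dissection with 8.3 ng/ml adenosine deaminase or vehicle, then compare late mitoses and hourly volume growth. The reported benefit is qualitative, so I need this check before turning to insulin. If the enzyme extends growth, our plateau depended on the medium. Until then, my number describes only these culture conditions.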